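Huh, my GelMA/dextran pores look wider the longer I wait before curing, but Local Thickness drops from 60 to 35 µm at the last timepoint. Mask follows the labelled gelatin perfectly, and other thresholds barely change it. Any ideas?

My bet is tiny GelMA droplets forming inside the big dextran pores by secondary phase separation. Your mask would correctly include them, but Local Thickness fits spheres between them, so a few specks shrink the result.

- Look inside the last timepoint's pores. If there are islands, make the pores foreground, fill only small enclosed holes (in 3D for stacks) and rerun. A jump above 60 µm confirms it. Apply the same size cutoff throughout and report the droplets separately.
- If the pores are clean, check that the thickness map covers them. With gelatin as foreground you're measuring walls, so invert the mask.

If the droplets touch the walls and won't fill, outline about 50 pores per gel by hand and compare equivalent diameters.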